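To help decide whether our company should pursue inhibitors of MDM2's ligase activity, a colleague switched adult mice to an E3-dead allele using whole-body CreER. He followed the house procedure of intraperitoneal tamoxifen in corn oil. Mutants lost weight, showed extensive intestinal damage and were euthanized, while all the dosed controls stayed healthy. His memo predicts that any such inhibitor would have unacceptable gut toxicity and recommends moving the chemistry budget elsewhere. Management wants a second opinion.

The budget decision should wait for a repeat with subcutaneous tamoxifen. The memo assumes that losing ligase activity was sufficient to destroy the gut. However, these mutants can suffer exactly this injury after intraperitoneal induction, yet live for months when the same doses go under the skin, with similar recombination. Local stress from the bolus probably coincides with rising p53. His controls had no such rise, so their good health does not clear the procedure.

He should obtain protocol coverage, then begin with several mutants and Cre-positive wild-type littermates weighing over 20 g. The course is 3 mg followed by three daily doses of 2 mg. At 20 mg/mL, that means one 150 µL injection and three of 100 µL, spread across the back and inspected for leakage. Weights are needed daily, and necropsies at 5 and 10 days from the first injection.

Management will need proof that survivors were really induced. Allele-specific PCR and accumulated p53 provide it, preferably backed by a reporter and compared with his original tissues. Conditional Mdm2 deletion makes a useful positive control if he has the line, since weight should still drop by roughly day 4.

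For the toxicity forecast, he should anticipate a wave of p21 in intestine and spleen around day 5 that settles by day 10 although p53 persists. Pancreas and liver react later. Plasma lipase, ALT and AST are essential, because a mouse of normal weight may have lasting pancreatic injury or passing liver damage.

Longer follow-up should use both sexes, budget for male hernias around day 60, and count those separately because they occur regardless of genotype. Terminal tissues need another recombination measurement to exclude replacement by unswitched cells.

The supporting evidence is limited, especially over months, and does not distinguish oil from local drug exposure or absorption rate. Survival would not prove an inhibitor safe, but it would remove the memo's reason for cancelling.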